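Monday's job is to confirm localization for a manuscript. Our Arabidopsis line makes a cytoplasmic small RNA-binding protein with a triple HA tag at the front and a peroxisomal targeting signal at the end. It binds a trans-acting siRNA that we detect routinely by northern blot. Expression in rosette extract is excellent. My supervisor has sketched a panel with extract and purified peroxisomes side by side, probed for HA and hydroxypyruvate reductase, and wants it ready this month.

Before booking the centrifuge, I should warn my supervisor that the sketched panel could look negative even if the construct works. The marker should be enriched, but an HA-tagged carrier can be barely detectable in peroxisomes while delivering its RNA efficiently. Switching to an antibody against the protein would not necessarily rescue it. Nobody has established why, and the observations are few, so I cannot predict how our triple tag will behave. The northern blot has to carry the argument.

What do I need for that? I need the same construct minus the signal, with the signal in the targeted version exposed at the very C-terminus. An untagged line would reveal any tag effect, provided I can get an antibody. Failing that, a single HA is a reasonable precaution if I reclone.

For each biological replicate, I will cut about 20 grams of rosettes per line and purify them in parallel straight away, with no freezing. RNA and protein will come from the same preparation.

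One membrane will not serve for both proteins. I will run a loading series, use the heavier peroxisomal load for HA and a lighter one for the marker, and label the panel with both amounts.

The result I am after is siRNA in the targeted line's peroxisomes alone, with siRNA in both rosette extracts and comparable marker yields. Given that, I will stand by the line even with an empty HA lane. Without either siRNA or fusion, I cannot claim import, and I will consider whether the protein's fold conceals its signal.

I also want to compare the delivered RNAs with a pull-down of the untargeted triple-HA protein, allowing that peroxisomes may collect species the pull-down misses. Immunoblots or mass spectrometry should check whether another RNA-binding protein brought them along.

In the manuscript I will claim targeting-dependent delivery, which requires the siRNA to survive inside. I will make no claim about affinity or what share of the fusion entered.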